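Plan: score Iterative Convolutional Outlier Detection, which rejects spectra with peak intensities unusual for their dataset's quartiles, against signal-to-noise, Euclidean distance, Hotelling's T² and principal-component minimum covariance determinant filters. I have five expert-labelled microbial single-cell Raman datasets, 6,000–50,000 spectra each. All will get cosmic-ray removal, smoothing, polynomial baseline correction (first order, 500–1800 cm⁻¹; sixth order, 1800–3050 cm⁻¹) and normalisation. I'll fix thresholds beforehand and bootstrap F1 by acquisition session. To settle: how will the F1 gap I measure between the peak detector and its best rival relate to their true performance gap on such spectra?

F1 responds to agreement between a filter's rejections and the expert labels. The peak detector responds to unusual normalised band heights, which can arise from weak signal, burning, contamination or residual fluorescence. The question is whether something other than better detection could create or conceal a gap.

Baseline correction is one candidate, since a polynomial can leave curvature or remove real intensity. However, every filter receives the same corrected spectra, and a distortion shared across a dataset moves the quartiles along with the peaks. Reversing the ranking would require spectrum-specific errors that push enough cases across one filter's threshold, but not another's, to cancel the gap. That is plausible for a near tie and unlikely for a clear lead. This ordinary preprocessing is also part of the conditions under which performance is being measured.

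The labels are another candidate. Occasional mistakes on borderline spectra would generally compress the gap slightly. Manufacturing a lead would require errors that systematically favour one method, for example if its output had guided the labelling, and nothing described suggests that. If the detector had no advantage, paired session-level differences would scatter around or below zero, with no consistent lead across datasets.

The measured gap should therefore be a fair estimate of the true gap for such spectra, with this preprocessing and these thresholds, to within about the bootstrap uncertainty. Scoring all filters on the same resampled sessions gives the appropriate interval, and a consistent lead with intervals excluding zero can be read as a real advantage in reproducing expert quality judgements.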